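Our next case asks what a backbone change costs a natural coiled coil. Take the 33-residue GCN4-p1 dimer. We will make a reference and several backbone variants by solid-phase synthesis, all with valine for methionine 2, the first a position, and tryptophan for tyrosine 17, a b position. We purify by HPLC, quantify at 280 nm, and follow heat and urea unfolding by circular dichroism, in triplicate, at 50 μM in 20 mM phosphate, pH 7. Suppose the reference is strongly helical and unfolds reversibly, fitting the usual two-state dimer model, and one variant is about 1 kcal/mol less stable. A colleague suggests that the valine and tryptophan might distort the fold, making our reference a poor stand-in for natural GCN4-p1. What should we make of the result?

Two-state analysis was developed for small, cooperatively folding proteins and extended to dimers, with GCN4-p1 a classic example. It relies on reversibility, a defined oligomeric state and few populated intermediates. The question is whether the two substitutions remove any of those properties.

Tryptophan 17 occupies a solvent-facing b position and replaces another aromatic residue, so it should leave the interface intact. Valine 2 is a core residue, but it lies at the fraying N terminus, and valine already occupies a positions 9, 23 and 30. The d-position leucines and asparagine 16, which favours the parallel dimer, are retained. A change of register or oligomeric state would have to overcome all that conserved packing. Circular dichroism alone cannot prove stoichiometry, but strong helicity and reversible unfolding that fits the dimer model give no hint of such a change.

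The substitutions could still shift absolute stability, at a rough estimate by some tenths of a kcal/mol. However, both reference and variant carry them, so that shift cancels in the difference. To account for the result, they would have to interact with the altered backbone by nearly the full 1 kcal/mol. That is unlikely for a terminal valine or an exposed tryptophan, although a small local contribution is possible if the modified residue directly contacts one of them. Tryptophan also improves the concentration measurement, which helps because dimer stability is calculated from concentration.

The reference is therefore a reasonable stand-in, and the result stands. The backbone change costs about 1 kcal/mol under these conditions, and a similar penalty is expected in natural GCN4-p1. If expressed per mole of dimer, that is about 0.5 kcal/mol per modified chain, or roughly a fivefold increase in the dissociation constant at room temperature.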